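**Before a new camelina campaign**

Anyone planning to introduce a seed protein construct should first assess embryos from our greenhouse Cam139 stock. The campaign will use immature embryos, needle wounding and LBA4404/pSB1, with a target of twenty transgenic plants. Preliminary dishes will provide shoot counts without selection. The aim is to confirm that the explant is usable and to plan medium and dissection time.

1. **Pilot wounding and inoculation together, in replicate, beside pricked-only controls.** The combination yields more than two times the shoots of pricking alone. An uninoculated count reduced for infection damage therefore understates both the explant's value and the medium required.
2. **Pre-culture for three days, then make three to five pricks per hypocotyl with a 0.3 mm needle.** Do this just before inoculation, which gives unwounded embryos no increase.
3. **Inoculate at OD600 0.3 with three minutes of vacuum at 450 mbar, then co-cultivate at 21°C for 48 hours in darkness.** Add 150 µM acetosyringone to both media. Copy these details faithfully, since media and handling may contribute to the gain.
4. **Regenerate each group on 150 mg/L Timentin without hygromycin.** Timentin suppresses the bacteria, and using it throughout keeps the groups comparable.
5. **Record ten-week shoots per starting embryo.** This keeps failed embryos in the forecast. Assume about three for the combined treatment until counts are available.
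6. **To investigate the cause, include a pricked mock with matching media and handling.** A response to the bacteria themselves is only a possibility. Attribute any advantage of live over mock to bacteria, and of mock over pricking alone to media or handling, provided it exceeds the variation between dishes. If live inoculation shows no advantage over pricking, budget for none.
7. **Select a separate batch with hygromycin at 50 mg/L for a fortnight, then 25 mg/L for another.** Whether extra shoots add transformants is unresolved. Four weeks at 25 mg/L also works, but selecting through rooting leaves few or no transgenic plants.
8. **Screen every survivor.** Most lack the transgene. Twenty transgenic plants will take around 200 embryos, and sometimes 400.
9. **Use each estimate for its own purpose.** Approve the explant and order unselected medium from the live-inoculated pilot, and schedule dissection from the confirmed transgenic yield.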